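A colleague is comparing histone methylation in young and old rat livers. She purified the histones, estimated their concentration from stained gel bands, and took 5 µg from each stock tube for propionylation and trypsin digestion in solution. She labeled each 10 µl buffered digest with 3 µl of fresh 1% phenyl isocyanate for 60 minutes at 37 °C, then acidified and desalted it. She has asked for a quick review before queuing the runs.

Her preparation is appropriate, and the runs can go ahead. Incomplete labeling with this recipe becomes a concern when histones are digested inside gel pieces and the peptides are extracted afterward. That workflow calls for a 5% stock and a 90-minute reaction. Her analyzed histones came straight from the purified stocks and stayed in solution, while the bands served only to estimate concentration. Nothing shows that such clean digests benefit from the stronger treatment. She should keep her one-hour, 1% conditions and compare the age groups as planned.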